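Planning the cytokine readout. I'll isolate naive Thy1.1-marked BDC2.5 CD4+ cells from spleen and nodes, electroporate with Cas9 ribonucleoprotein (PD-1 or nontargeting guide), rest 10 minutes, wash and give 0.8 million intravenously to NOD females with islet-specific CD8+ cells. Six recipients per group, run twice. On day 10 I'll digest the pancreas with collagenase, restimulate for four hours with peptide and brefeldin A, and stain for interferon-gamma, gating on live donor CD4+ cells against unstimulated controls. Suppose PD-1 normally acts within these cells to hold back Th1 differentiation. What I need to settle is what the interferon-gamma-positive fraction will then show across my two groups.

Your prediction depends first on whether PD-1 is lost in time to influence differentiation. Ten minutes of rest sounds short, but the ribonucleoprotein is already inside the cells and keeps editing after transfer. Naive cells also have little PD-1 protein to clear, since they induce it on meeting antigen. Incomplete editing would dilute the difference, but it would have to be poor to erase it. For illustration, 70% knockout would retain roughly 70% of the effect, and more if edited cells expand preferentially. PD-1 staining of the recovered donor cells will show where you stand.

I also considered whether sampling the pancreas could hide the effect, since cells that reach it are already enriched for effectors. That would require the control cells to be near their maximum interferon-gamma response. They are meeting persistent antigen in a tissue that expresses PD-L1, which is where the restraint you propose should operate, so I would expect room for an increase. Greater accumulation of knockout cells won't cancel it, because you are measuring a fraction within the donor gate.

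Finally, peptide restimulation relies on presenting cells in the digest, and their PD-L1 could dampen control cells during those four hours. An infiltrated NOD pancreas should supply enough presenting cells, and a strong peptide stimulus should limit that inhibition. Any remainder would widen the gap in the predicted direction. It matters mainly if you later want to attribute the whole difference to differentiation, for which T-bet staining or a PMA/ionomycin well would help.

Under your supposition, you should see a higher interferon-gamma-positive fraction among live Thy1.1-positive CD4+ cells in the PD-1 guide group than in the nontargeting group, in both runs. The nontargeting cells should still give a clear response, with unstimulated wells much lower in both groups. The size of the increase can't be predicted from these details, but your design is suited to detecting it.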